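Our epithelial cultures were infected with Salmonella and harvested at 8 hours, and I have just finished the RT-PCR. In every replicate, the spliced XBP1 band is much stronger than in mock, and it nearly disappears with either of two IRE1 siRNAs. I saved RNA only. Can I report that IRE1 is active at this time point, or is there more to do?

The telling detail is that your cultures make spliced XBP1. Trouble arises when splicing stays flat during infection, because the ligase RTCB can decline while IRE1 still signals through its kinase. Your product shows that cutting and rejoining both occurred, and the siRNAs tie it to IRE1.

Go ahead and quantify spliced/(spliced + unspliced), compare it with mock, and report IRE1 RNase activity in these cultures at 8 hours. That claim needs no protein samples. Labs disagree about splicing during infection, so check again if you change models.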